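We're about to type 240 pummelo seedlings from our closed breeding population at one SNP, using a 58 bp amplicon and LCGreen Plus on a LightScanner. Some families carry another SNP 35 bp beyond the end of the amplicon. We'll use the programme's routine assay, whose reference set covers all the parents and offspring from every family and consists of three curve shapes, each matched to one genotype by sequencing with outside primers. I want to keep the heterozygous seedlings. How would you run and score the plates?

Run the assay as it stands and score it normally. A neighbouring variant is a concern when it lies beneath a primer, where even a 5' position can distort a heterozygote's curve. Yours lies outside the amplicon and both primer sites. Your reference set also shows a single heterozygote shape and agreement with independent sequencing in these very families, including those carrying the neighbour. There is no reason to redesign.

1. Extract all the seedlings by the same method and dilute the DNA to a similar concentration in the same buffer. Differences in salt can shift melting temperatures.

2. Lay out each plate with a known heterozygote, both known homozygotes and a no-template control. Record which seedling goes in each well.

3. Prepare one master mix to your routine recipe, with LCGreen Plus included. Add the usual oil overlay, then seal and spin the plates.

4. Amplify with the established program, including its final denaturation and cooling step so that heteroduplexes form.

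5. Spin again and melt over the assay's usual temperature range. Check that the blank has no specific product, and set aside wells with weak or absent signal.

6. Place the normalisation windows on the stable stretches before and after the transition. View both normalised and derivative curves.

7. Assign each seedling to the control it matches. Homozygotes normally give a single sharp transition, while heterozygotes give a broader profile with an earlier-melting component. Look over the software's groupings by eye.

8. Repeat failed or odd wells from the same DNA beside the three genotype controls. If a stray curve is normal on repeat, accept the repeat call and carry on.

9. Export the calls, match them to the pot labels and keep the seedlings that group with the heterozygous control.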